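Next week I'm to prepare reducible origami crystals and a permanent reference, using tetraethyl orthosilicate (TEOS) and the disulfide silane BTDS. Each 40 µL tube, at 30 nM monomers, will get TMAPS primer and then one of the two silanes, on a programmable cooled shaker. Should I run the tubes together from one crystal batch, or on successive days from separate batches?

Uneven warming might trouble a manual run, but the shaker will control the ramp.

Seeing a fast and a slow precursor on one reagent list makes me pause, since the fast one can take over a shared network. With TEOS and BTDS mixed at 1:5, the coat can withstand glutathione, probably because uncleavable silica forms first. That varies between labs, and anyone blending them should test it.

But each of my tubes receives only one of the pair. The BTDS has no TEOS to compete with, so separating the runs would only add batch variation.

I'll run them together. The reducible sample gets the usual TEOS-free recipe, with its large dose for slow growth: about 1.9 µL of undiluted BTDS, eight hours of warming from 4°C to room temperature, and overnight shaking.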